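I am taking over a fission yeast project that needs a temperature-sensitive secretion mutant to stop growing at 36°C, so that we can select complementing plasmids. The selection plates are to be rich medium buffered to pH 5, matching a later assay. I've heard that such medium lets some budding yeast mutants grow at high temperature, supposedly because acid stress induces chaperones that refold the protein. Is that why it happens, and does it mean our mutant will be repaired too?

I should separate the effect from the story attached to it. In budding yeast, rich medium buffered to pH 5 allows glc7-12 and rsp5-1 to grow at 37°C, while either allele combined with vma2Δ grows very poorly there. That much is solid. The chaperone account is speculation, and I have no established mechanism from which to predict what a different gene in a different yeast will do.

“Repaired” also goes too far. In glc7-12 vma2Δ cells, two hours at 37°C still blocks Pma1 ubiquitination and internalization at pH 5. A medium that supports growth need not restore normal function.

Still, if our mutant did grow on the selection plates, cells carrying useless plasmids would form colonies and look complemented. A few plates will settle it.

First, I'll pour our rich medium with and without the exact pH 5 buffer intended for the selection. I'll grow the mutant and matching wild type at 25°C, equalize their densities and spot ten-fold dilutions of both on each medium. One set goes at 25°C and one at 36°C for at least three days.

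If the mutant grows at 36°C only on buffered plates, the medium is suppressing it, and I have no reason to discard the stock as reverted. If it fails on both while wild type grows, and is healthy at 25°C, then 36°C is restrictive on our medium.

Next, I'll retest candidate transformants beside wild type and the empty-vector mutant on the same plate, using the mutant's actual growth as the baseline. Before claiming that a plasmid restores secretion, I'll assay secretion itself, shifting all the controls together.

The library stays in the freezer until the spots are read. I'll select at pH 5 if the mutant fails there, and on unbuffered plates if the buffer rescues it.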